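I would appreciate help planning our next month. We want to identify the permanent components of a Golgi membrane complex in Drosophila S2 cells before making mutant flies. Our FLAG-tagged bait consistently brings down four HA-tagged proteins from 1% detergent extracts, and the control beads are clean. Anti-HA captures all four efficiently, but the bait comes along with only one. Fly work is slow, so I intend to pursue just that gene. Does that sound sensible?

Run all four candidates beside the bait on native gels before choosing any genes. True components can precipitate in a single direction, so your filter might throw away three good targets.

In week one, prepare crude membranes and find mild conditions that give a sharp bait complex. If none do, this plan cannot settle membership. Probe for FLAG and HA with untransfected cells alongside, because anti-HA can recognize a large species even without a tag.

In week two, dilute the detergent serially for any candidate absent from that band. At 1%, it may peel off a subunit and leave the rest assembled. Only afterward should you consider switching the tagged terminus or calling the protein an associate.

In week three, repeat the gels. Reproducible co-migration, together with your specific forward pull-downs, qualifies a candidate, although a tightly held client could also qualify.

Use week four to verify the approach in S2 cells, since it has not behaved uniformly across labs. Knock down the bait and follow each candidate on native and denaturing blots.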